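When Bacillus subtilis resists a protease-activating antibiotic despite carrying spare protease genes, a quick reading suggests a second drug target. In fact, a mutated native copy can suffice, because it outproduces the spares and its defective subunits tie up normal ones in inactive assemblies. The general error is to suppose that a protein which stops working also stops interacting.

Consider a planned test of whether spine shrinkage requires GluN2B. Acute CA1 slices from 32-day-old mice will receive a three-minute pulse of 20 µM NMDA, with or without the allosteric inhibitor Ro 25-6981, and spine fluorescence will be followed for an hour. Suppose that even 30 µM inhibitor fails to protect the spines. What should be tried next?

The target would be impaired but still present, and so free to act through its other contacts. The drug-bound receptor corresponds to the defective subunit, although what it retains is signalling, with no need to trap anything. Turning to GluN2A would be like hunting for the second antibiotic target, abandoning the right protein too early.

Shrinkage depends on agonist binding to GluN2B and on its cytoplasmic tail, but not on ion flow, so it survives a dose of Ro 25-6981 that halves the current. The next step is to change binding sites. Apply the glutamate-site competitor conantokin-G at 2 µM, beginning 40 minutes before recording and maintaining it throughout. Compare with vehicle at 50–60 minutes, expecting most of the shrinkage to disappear. If it persists, verify the peptide on isolated NMDA receptor field potentials, which should fall by about two thirds.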